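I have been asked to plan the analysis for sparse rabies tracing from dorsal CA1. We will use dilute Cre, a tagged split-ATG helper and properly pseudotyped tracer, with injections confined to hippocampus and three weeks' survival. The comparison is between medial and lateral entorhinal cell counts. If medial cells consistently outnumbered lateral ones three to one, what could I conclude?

My first thought is that we rely on a construct being silent, and nominally silent things often retain enough activity to trip a sensitive detector. Without Cre, these helpers probably make enough TVA receptor to let tracer in, creating untagged cells that pass for inputs. That may well happen in our mice, and it would inflate a hippocampal count.

To affect my answer, though, those cells would have to enter one of my two totals. They lie near the injection, and apparently make too little glycoprotein to support distant spread. Both my regions are distant.

I will therefore compare the raw entorhinal counts across animals, with no background subtraction. The result would show that these starters' labelled entorhinal inputs are mainly medial. I will word it as labelled inputs, since tracing captures only a fraction.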